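Anyone growing pancreatic progenitors would assume that cells with both identity markers are on their way to making insulin. Yet such cultures can yield very few insulin-producing cells, possibly because their patterning has shifted toward intestine. Only the final yield tells you.

Someone repairing a gene would equally trust a fluorescent reporter inserted beside the replacement sequence. But when it has a separate promoter, it can mark cells containing almost no replacement protein, possibly by suppressing the native promoter. Both badges can be earned without finishing the work.

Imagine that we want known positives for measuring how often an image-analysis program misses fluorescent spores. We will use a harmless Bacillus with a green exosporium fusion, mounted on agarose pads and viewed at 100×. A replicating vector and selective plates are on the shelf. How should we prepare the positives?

Calling resistant spores positive would mean trusting another badge. Like the progenitor markers or the reporter, resistance can be present without the desired product, here a mature fluorescent protein attached to the surface. We would overcount true positives and penalize the program for correctly ignoring dark spores.

Don't borrow the gene editor's explanation, because the cause in spores is unsettled. What we know is that plasmid fusions can leave many dark despite over 99% retention, while single chromosomal copies give fainter labeling in over 90%. So integrate the fusion at a neutral locus. Since even that leaves some dark, choose a few hundred spores in brightfield, score them by eye against an untagged control, and use only the confirmed fluorescent ones as positives.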